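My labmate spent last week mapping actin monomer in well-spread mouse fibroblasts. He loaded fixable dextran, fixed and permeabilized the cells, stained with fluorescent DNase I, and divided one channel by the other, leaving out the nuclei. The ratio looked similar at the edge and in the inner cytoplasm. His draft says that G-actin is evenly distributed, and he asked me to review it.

That conclusion is premature. DNase I also marks pointed ends and mitochondria, and inner mitochondria, which exclude dextran too, could conceal enrichment at the edge. He should extract living sister cells for 3–5 minutes with 1% Triton X-100 in filament-stabilizing buffer, wash once, fix, then stain and image identically. For each region, he should divide their mean background-subtracted DNase I signal by that of fixed-first cells, without using dextran. A larger leftover fraction inside means his ratio probably understates edge enrichment. Limited evidence suggests this for growth cones, but fibroblasts may differ.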